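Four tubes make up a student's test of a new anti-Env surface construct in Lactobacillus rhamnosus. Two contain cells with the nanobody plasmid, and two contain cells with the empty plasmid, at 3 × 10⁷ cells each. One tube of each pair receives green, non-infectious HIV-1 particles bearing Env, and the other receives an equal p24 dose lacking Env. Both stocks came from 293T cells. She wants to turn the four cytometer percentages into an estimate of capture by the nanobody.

Treat the routes to labeling as approximately additive. Let C be nanobody capture, A be natural adhesion of Env-bearing particles, and B be adhesion of Env-deleted particles.

Display cells read C + A with Env and B without it. Their difference is C + (A − B), which equals C only when both particles adhere equally. On lactobacilli, B can be several times A, so the difference falls well short of C. The ratio (C + A)/B is depressed too.

B probably arises largely from producer-cell glycoproteins occupying bacterial lectins. It follows that a soluble sugar should shrink B where albumin cannot, while sparing C unless the binder itself recognizes mannose. Therefore, bind in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside for 4–5 hours at 4°C, then wash, fix in 4% formaldehyde and count. Expect B to shrink about four- to sixfold. That expectation rests on little data, so include tubes lacking sugar at first.

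A does not vanish and may even rise. Measure it on empty-vector cells with Env-bearing particles in the same buffer, and calculate (C + A) − A = C.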